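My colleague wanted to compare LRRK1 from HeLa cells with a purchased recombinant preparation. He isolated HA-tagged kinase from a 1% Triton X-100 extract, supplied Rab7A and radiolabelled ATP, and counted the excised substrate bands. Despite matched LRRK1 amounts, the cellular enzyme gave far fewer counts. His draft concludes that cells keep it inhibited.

These counts arise from whatever activity survives extraction, and Triton leaves LRRK1 weakly active despite good recovery. Before claiming inhibition, he should repeat the isolation in 0.3% CHAPS or 1% digitonin with Triton-free washes, which should bring activity nearer the recombinant level. As the evidence is sparse, he should run a matched Triton sample and compare background-corrected counts per unit of LRRK1. For direct blots of cellular phospho-Rab7A he can retain Triton, because the gentler detergents extract only around half as much Rab7A.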